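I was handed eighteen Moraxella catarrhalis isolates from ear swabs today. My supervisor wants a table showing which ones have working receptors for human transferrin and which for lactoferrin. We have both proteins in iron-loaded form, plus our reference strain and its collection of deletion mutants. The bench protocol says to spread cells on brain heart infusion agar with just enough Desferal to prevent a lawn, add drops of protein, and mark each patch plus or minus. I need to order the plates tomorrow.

I should set the Desferal level by where the reference strain's receptor mutants stop growing, using ΔtbpA for transferrin and ΔlbpA for lactoferrin. Merely preventing a lawn could earn a receptorless isolate a plus, probably because some iron escapes transferrin and enters through other transporters.

So I will order 10–50 µg/ml plates in steps of ten. Each gets 100 µl of unstarved log-phase cells at OD600 0.05, then 5 µl drops of protein at 50 mg/ml, with buffer and non-host transferrin controls. A concentration qualifies only if the mutant fails and its parent grows strongly. Lactoferrin grips iron more tightly, so it needs its own window, which may start lower.

I will screen comfortably above each lower boundary, with the mutants in every run. If they cannot be revived, I will start at 50 µg/ml and label receptor dependence unverified.

Minuses need care too, since a defective accessory transporter such as CopB can stop growth at high Desferal. I will repeat those lower in the window. One background's thresholds may not suit every isolate, so important calls need their own receptor knockout.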